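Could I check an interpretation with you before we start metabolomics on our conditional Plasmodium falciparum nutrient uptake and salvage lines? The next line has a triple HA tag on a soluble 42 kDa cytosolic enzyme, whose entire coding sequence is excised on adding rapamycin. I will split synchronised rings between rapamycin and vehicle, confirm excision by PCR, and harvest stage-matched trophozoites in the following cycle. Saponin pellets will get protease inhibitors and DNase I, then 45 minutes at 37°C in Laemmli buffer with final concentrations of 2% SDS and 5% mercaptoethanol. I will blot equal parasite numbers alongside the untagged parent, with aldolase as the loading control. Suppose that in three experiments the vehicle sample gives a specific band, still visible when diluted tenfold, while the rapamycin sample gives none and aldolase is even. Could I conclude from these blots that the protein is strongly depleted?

A missing band is informative when you know the protein would have been seen had it been there. The untagged parent establishes that your band is the tagged enzyme, and the tenfold dilution shows that a tenth of the normal amount is still detectable. That puts a limit on what an empty lane can conceal, including protein inherited from the previous cycle or made by a few parasites that escaped excision.

Could the preparation have lost it? Incubating at 37°C is gentler than boiling, but 2% SDS with mercaptoethanol for 45 minutes should readily solubilise a small cytosolic enzyme, and you have inhibitors against proteolysis. More directly, the vehicle sample goes through that incubation and gives a band with signal to spare. Loss would have to be nearly complete and confined to the rapamycin sample. If the knockout made parasites fragile, they might leak cytosol during saponin treatment, but aldolase is also cytosolic and should fall too. Its even signal argues against leakage, general degradation and underloading alike.

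The biology leaves little room for another reading. Parasites delayed by the knockout might not yet have expressed the enzyme, but you are matching trophozoites by stage. Losing an epitope can sometimes leave a functional, untagged fragment, but here the entire coding sequence goes, with PCR confirming the excision. PCR alone could not tell you whether existing protein had persisted, and that is the gap your blot fills. Getting the same result in three experiments also makes a local transfer failure implausible.

Yes, you could confidently conclude that the protein is strongly depleted. Reading the dilution and the rapamycin lane at the same exposure, you can put the reduction at roughly 90% or more in trophozoites of the cycle after treatment. That describes the population at harvest and does not require every parasite to have lost every molecule. I would keep the protocol as it stands and go on to the metabolomics at that time point.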